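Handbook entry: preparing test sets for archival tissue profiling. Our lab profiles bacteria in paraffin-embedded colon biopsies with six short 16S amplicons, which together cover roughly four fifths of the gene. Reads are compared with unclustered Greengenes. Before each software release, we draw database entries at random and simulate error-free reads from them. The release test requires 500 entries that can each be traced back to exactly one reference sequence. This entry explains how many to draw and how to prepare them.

Expect only about 40% of entries to qualify, compared with about a fifth for V4 alone. High coverage suggests a much better yield, but the database is packed with close relatives, and one that differs only in unread bases is enough to disqualify an entry.

1. Fix the reference preparation. Expand entries with up to three ambiguous bases, discard those with more, and keep distinct sequences. Record these choices, because retained duplicates lower uniqueness and clustering should raise it.
2. Run in silico PCR on the whole database, allowing about two mismatches per primer. Retain only the bases our reads cover, without primers, since nothing else can distinguish entries in practice.
3. Group entries that match in all six regions. Treat failed amplification as its own state, because a missing product is part of an entry's pattern.
4. Calculate p, the fraction of all entries that amplify and are alone in their group. This number largely determines the size of the draw. Repeat the count as regions are added to see what each contributes.
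5. Draw the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 500. This gives about a 99% chance of reaching the target. At p = 0.39, draw about 1,400.
6. If p cannot be counted yet, start near 0.39 and reduce it for differences in primers or preparation. At 0.35, draw about 1,560. The starting value rests on one database and one panel, and the formula covers only sampling luck, so confirm it with step 4 when possible.
7. Check each drawn entry against the whole database, since its neighbours will rarely be in the draw. Compare the yield with Np. A large gap suggests a wrong p or inconsistent preparation.
8. Report the remaining entries as groups. Extra regions greatly shrink these groups, but a small group is still not a unique identification.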